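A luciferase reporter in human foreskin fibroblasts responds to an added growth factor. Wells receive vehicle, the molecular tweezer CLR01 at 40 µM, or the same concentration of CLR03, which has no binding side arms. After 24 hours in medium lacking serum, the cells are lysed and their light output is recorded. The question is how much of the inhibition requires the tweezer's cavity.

Dividing CLR01's signal by CLR03's could understate inhibition. Light equals cell number times output per cell. CLR01 should preserve the cells while scaling output by r. CLR03, which limited evidence suggests harms these cells above 16.7 µM, leaves a surviving fraction v. The ratio is therefore roughly r/v, so if both equal 0.6, inhibition vanishes.

Recovering r requires v near 1. Measure MTT viability and nuclear counts across doses of each compound, and compare equal concentrations only where both retain 90% of vehicle values. For higher tolerated CLR01 doses, divide by vehicle, which gives r without establishing cavity dependence.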